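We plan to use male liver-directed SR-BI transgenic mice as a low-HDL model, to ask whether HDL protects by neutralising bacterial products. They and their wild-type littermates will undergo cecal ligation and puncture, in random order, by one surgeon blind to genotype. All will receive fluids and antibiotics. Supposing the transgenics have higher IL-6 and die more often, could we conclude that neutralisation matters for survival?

Uneven surgery is the usual objection, but blinding and random order protect you from that bias. My concern is that you are depleting a carrier with more than one job. When a shared supply falls, everything it serves can suffer, including organs untouched by the genetic change, and the outcome won't tell you which loss counted.

Besides binding bacterial products, HDL stocks the mouse adrenal with cholesterol for making corticosterone, which restrains inflammation. Too little hormone could give you both the IL-6 and the deaths, and you would overstate the importance of neutralisation.

So that result alone wouldn't support your conclusion. Liver-directed SR-BI overexpression can leave resting adrenals almost without lipid even though they barely express the transgene, probably because cholesterol is diverted to the liver. Corticosterone still rises in sepsis, but falls short of wild-type levels. Compare the genotypes at 24 hours, using about eight mice each, and stain resting and septic adrenals with Oil Red O.

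For survival, divide each genotype between vehicle and replacement. Give 1.6 mg/kg 6α-methylprednisolone with 40 µg/kg fludrocortisone acetate subcutaneously straight after surgery, then half doses daily for four days. Read each treated arm against untreated mice of its own genotype, because steroid harm to controls can erase a difference too. Improved transgenic survival would suggest an adrenal contribution, provided the lipid and hormone results agree, while no improvement would point to other mechanisms, including yours.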